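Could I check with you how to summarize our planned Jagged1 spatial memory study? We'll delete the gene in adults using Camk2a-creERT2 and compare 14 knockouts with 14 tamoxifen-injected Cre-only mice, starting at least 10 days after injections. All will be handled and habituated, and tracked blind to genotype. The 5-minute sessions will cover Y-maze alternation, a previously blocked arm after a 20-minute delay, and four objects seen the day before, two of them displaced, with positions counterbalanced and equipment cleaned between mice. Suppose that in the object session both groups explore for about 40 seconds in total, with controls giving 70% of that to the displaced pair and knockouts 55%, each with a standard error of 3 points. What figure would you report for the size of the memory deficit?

I'd start from what the score means. Two of the four objects move, so a mouse with no memory of the layout should give the displaced pair about 50% of its exploration. Your controls are 20 points above that and your knockouts are 5 points above.

Before calling that gap memory, I'd ask whether the knockouts might just be sluggish or anxious, since the task depends on their choosing to explore. For that to explain it, I'd expect them to spend less time at the objects, or to avoid the part of the arena where the displaced ones sit. But both groups explore for about 40 seconds, and positions are counterbalanced. The knockouts approach and investigate just as much, and simply divide the time differently, roughly 22 and 18 seconds against the controls' 28 and 12. The score is also a proportion of each animal's own exploration, so I see no reason to discount it. Both groups carry Cre and receive tamoxifen, which makes the comparison fair on those counts too.

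Now for the size. The difference is 70 minus 55, or 15 percentage points. Its standard error is the square root of 3 squared plus 3 squared, about 4.2, and with 26 degrees of freedom the 95% interval extends nearly 9 points each way. If you prefer a discrimination index, the same data give 0.40 against 0.10. You could describe that as losing three quarters of the above-chance preference, but that ratio is much less precise, so I wouldn't lead with it. The knockouts' 55% isn't clearly above chance, although it leaves room for some remaining memory.

I'd report a deficit in one-day object-location memory of 15 percentage points (95% confidence interval roughly 6 to 24), with displaced-object preference of 55% in knockouts versus 70% in controls, 14 mice per group, and similar total exploration.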